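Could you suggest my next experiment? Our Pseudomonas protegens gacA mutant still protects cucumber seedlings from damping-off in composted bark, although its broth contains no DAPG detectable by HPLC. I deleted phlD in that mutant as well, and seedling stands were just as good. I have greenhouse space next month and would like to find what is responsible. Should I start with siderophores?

Keep DAPG on your list. Losing GacA can leave PhlABC active, and those enzymes could finish DAPG from phloroglucinol supplied by compost, roots or neighbors, making PhlD unnecessary.

Delete phlA in frame in the gacA background. Compare gacA, gacA phlD and gacA phlA in your bark mix. Also grow each on agar with and without 50 µg/mL phloroglucinol, measuring DAPG and inhibition, with solvent and phloroglucinol-only controls.

If only the phlA deletion weakens protection, and feeding restores DAPG in just the other two, your strain probably protects by making DAPG from outside precursor.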